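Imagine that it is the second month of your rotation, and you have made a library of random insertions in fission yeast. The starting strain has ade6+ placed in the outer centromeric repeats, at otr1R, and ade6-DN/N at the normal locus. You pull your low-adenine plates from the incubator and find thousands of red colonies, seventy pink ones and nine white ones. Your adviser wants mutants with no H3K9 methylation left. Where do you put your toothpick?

Before you answer, ask what a cell with no methylation would look like. We have such a cell, clr4∆, and its color depends on that other copy of ade6. Give it the missense allele m210, and you might call it white. Give it your deletion allele, and it is pink. So grow clr4∆ with your allele next to the parent, on the same agar for the same time, and put your toothpick into the pinks that look like it.

What about those tempting nine? They cannot have less methylation than none. Some may have faulty Hsp90, Mas5 or RNA polymerase II transcription, and the chaperone mutants actually keep their subtelomeric heterochromatin. Others may have silenced a gene needed for red pigment while the reporter is still off. Chase only those, and your real targets could go in the bin.

Your pinks may include RNAi mutants too, so look for high tlh RNA, then for loss of H3K9me2 at both dg and tlh. And because labs disagree somewhat about these colors, test the rule by running a couple of whites alongside.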